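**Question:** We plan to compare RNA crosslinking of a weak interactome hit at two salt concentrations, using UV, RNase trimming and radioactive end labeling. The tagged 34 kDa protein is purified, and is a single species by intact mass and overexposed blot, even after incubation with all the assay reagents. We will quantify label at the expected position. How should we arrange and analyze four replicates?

**Best answer:** Reading one gel position makes size a condition for being counted, and such conditions lose real cases whenever some of them are atypical. With protein recovered from cells, a minor form running elsewhere can carry the label and be mistaken for a contaminant.

That requires more than one form, either present from the start or generated during handling. Your material is one species and stays that way in these reagents, so the expected position represents it fairly.

Go ahead with your usual measurement. Prepare four independent pairs of reactions, and run both salt conditions from each pair on one gel with the routine no-UV control. Bring them to the same buffer before trimming and labeling. Subtract background, divide by the unsaturated tag signal, and report the four paired ratios with their spread.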